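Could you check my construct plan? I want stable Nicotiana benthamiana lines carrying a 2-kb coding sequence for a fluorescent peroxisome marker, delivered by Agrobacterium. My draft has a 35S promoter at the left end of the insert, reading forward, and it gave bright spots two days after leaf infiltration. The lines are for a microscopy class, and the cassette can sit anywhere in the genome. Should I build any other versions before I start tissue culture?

Most people would take the forward construct straight into ordinary transformation, and that is the right choice here.

Promoter placement needs a screen when a promoter is added to a double-stranded repair donor to encourage knock-in at a Cas9 cut. There, U6 may do nothing outside the left arm yet help when it reads backward from outside the right arm, so both versions should be compared with a promoterless donor. Your cassette can land anywhere, so you are not relying on homology-directed repair. Your promoter's job is to make a translatable message, which requires it to sit upstream and read forward.

1. Sequence the plasmid to confirm the promoter, reading frame, targeting signal and terminator. Check that a plant selectable marker also lies between the T-DNA borders.
2. Cut sterile leaf pieces, dip them in the Agrobacterium suspension, and co-cultivate them for two to three days.
3. Move them to shoot induction medium containing the selective agent and an antibiotic to clear the bacteria. Include uninoculated pieces with and without selection, to show that selection works and the tissue can regenerate.
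4. Subculture about every two weeks, then root the shoots under selection. Take shoots from separate explants so that the lines are independent, and aim for a dozen or more, because expression varies with insertion site.
5. Confirm the transgene by PCR and inspect the leaves under the microscope. Keep healthy plants with clear spots and little aggregation.
6. Self those plants and sow their seed on selective medium. About three resistant seedlings for each sensitive one suggests a single insertion locus.
7. Identify homozygous families in the next generation, and check that they still fluoresce before bulking seed for the class.

You do not need another version of the construct.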